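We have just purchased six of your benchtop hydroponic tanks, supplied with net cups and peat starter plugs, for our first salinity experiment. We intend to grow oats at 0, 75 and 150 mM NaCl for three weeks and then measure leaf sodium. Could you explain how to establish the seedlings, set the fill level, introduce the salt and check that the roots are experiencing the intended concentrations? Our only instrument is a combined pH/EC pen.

Use two tanks per concentration, randomly positioned, with six to eight plants each. The tank is your replicate, so repeat the experiment if possible.

Sow in moist plugs at about 20 °C and transfer matching seedlings after seven to ten days, when roots protrude. Use aerated, half-strength Hoagland solution or equivalent at pH 5.5 to 6.5. Let it touch the plugs initially, then lower it to 2 to 3 cm below them before salting, because wet peat wicks and concentrates salt. Oat roots may cling together and keep wicking across the gap, so look for wet bundles without lifting the plants, and widen the gap in all tanks if plugs stay soaked. Cover the plug tops, mark the level and record the volume.

A week after transfer, add predissolved NaCl in 25 mM steps twice daily, timed so both treatments reach target together. The totals are 4.38 g/L for 75 mM and 8.77 g/L for 150 mM. Count three weeks from then.

Expect EC roughly 7 to 8 and 14 to 15 mS/cm above the control. If that exceeds your pen's range, dilute samples fivefold with distilled water and compare with freshly made solution diluted identically. Top up daily with deionised water, mix, then check EC and pH. Replace solutions weekly. To check for accumulation, squeeze liquid from a spare planted plug if it stays wet, ideally one with bundled roots, and compare its EC with the tank's. If it is clearly higher, rinse all plugs regularly with their own tank's solution.

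Harvest the youngest fully expanded leaves, rinse briefly in deionised water and dry at 65 °C. Your pen cannot measure sodium, so book flame photometry or ICP analysis.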